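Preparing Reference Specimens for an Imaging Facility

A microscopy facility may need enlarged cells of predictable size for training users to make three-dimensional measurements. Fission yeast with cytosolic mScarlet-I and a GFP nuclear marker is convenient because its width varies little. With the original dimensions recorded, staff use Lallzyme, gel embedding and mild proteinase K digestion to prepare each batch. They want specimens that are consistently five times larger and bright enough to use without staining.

Run the Lallzyme step without protease inhibitors. At just 3 U/ml of assayed proteinase K activity, homogenization apparently depends partly on proteases in the wall enzyme. PMSF, although an obvious safeguard for the markers, can thus yield undersized or misshapen specimens. Preserve brightness by excluding detergent before wall digestion and setting the gel with 0.05% fresh glutathione, a radical scavenger. Because the evidence is qualitative and the mechanism unproven, accept a batch only after confirming roughly fivefold increases in both nuclear diameter and cell width.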